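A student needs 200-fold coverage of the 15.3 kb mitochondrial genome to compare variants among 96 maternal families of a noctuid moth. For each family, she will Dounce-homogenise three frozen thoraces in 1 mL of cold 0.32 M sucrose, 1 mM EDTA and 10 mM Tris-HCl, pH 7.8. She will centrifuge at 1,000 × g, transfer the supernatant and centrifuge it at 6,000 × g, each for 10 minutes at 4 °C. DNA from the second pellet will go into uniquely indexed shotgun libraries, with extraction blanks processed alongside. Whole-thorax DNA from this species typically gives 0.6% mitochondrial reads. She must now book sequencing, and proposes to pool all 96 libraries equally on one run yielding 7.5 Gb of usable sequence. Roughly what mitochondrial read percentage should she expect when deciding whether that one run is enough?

Each family needs 200 times 15.3 kb, or about 3.1 Mb of mitochondrial sequence. Dividing 7.5 Gb among 96 libraries gives 78 Mb each, so at least 3.9% of reads must be mitochondrial, even with perfect pooling. That requires nearly sevenfold enrichment over whole thorax.

Two spins might seem ample. In fresh, soft tissue such as liver, gentle homogenisation releases intact nuclei, which sediment in the first spin, while most mitochondria stay suspended until the second. Frozen moth thoraces are likely to behave less tidily. Ice damages membranes, and grinding muscle among pieces of cuticle can break nuclei further. The resulting chromatin fragments can escape the first spin and join the second pellet. EDTA limits nuclease activity, but it also removes the divalent ions that help keep chromatin compact, and no step digests this contaminating DNA.

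Flight muscle is rich in mitochondria, but that advantage is already included in the 0.6%. Its mitochondria are also large and packed between myofibrils, so many may be discarded in the first pellet. Others, damaged by thawing, may leak their DNA.

Suppose, for illustration, that she recovers 30% of the mitochondrial DNA and carries over 10% of the nuclear DNA. From an initial 0.6 and 99.4 parts, she keeps 0.18 and 9.94 parts, giving about 1.8% mitochondrial reads. To reach her target at that recovery, she would have to remove more than 95% of the nuclear DNA. A pellet can thus be rich in mitochondria while its DNA remains overwhelmingly nuclear. Unique indexes and blanks help with sample misassignment and outside contamination, but cannot improve this ratio.

She should therefore budget for roughly 1 to 2%, recognising that there may be almost no enrichment. The exact figure is uncertain, but falling short of 3.9% seems more likely than reaching it. One run would then give about 50 to 100-fold coverage, and she would need two to four runs. She should plan on that larger amount, and sequence a few trial preparations shallowly to fix the number before confirming the booking.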